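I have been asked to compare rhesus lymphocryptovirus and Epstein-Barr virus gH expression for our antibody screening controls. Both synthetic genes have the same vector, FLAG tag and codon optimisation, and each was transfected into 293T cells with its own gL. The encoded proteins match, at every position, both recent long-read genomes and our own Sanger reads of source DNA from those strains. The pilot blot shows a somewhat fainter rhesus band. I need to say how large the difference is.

A weak band can mislead when a synthetic gene inherits an error from a single database record. The original RefSeq rhesus gH has a probable assembly error near residue 614 that keeps the reading frame open, removes a cysteine and severely impairs expression. Neither high overall identity nor matched constructs would expose that. It takes a comparison with an independent sequence, residue by residue.

Here that comparison already exists. Our proteins agree throughout with two separate determinations, including reads of source DNA, so an inherited reference error does not explain the band. I can quantify these constructs as they are.

I will harvest independent transfections at the same time, measure total protein and load equal amounts, with a twofold dilution series of each lysate. Using only unsaturated bands in the linear range, I will divide each background-subtracted FLAG signal by its lane's total protein stain. Then I will report the rhesus to EBV ratio and its spread. Provided transfection, gL expression and extraction are comparable, I will treat a reproducible gap as a real difference under these conditions.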